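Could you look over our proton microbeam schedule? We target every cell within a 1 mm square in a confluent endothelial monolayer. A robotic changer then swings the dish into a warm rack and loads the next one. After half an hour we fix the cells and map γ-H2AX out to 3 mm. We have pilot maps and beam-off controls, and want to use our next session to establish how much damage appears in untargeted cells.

The step I would change is the transfer to the rack. However precisely you aim the beam, the outward spread seems to depend on cells releasing fresh messengers into the unstirred medium above them. Swinging a dish probably disperses that supply more than it helps deliver it, so distant damage can fall. Beam-off controls have no such signal and cannot reveal its loss.

1. Budget time for some dishes to remain at the beam position, warm and in unchanged medium, for the full half hour. Fix them there.
2. Scan the beam instead of the stage if you can, and postpone tiled imaging until after fixation.
3. Interleave dishes that use the changer, with identical fixation timing. Run beam-off controls for both routines.
4. Choose a band in advance, such as 1.5–3 mm from the square. For each routine, subtract the control percentage of positive nuclei from the exposed percentage.
5. Report the parked excess as your result, and parked minus transferred excess as the handling bias.

Support for this effect is slim and gives no conversion factor. Until you have measured it on your instrument, label the pilot maps as likely too low.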